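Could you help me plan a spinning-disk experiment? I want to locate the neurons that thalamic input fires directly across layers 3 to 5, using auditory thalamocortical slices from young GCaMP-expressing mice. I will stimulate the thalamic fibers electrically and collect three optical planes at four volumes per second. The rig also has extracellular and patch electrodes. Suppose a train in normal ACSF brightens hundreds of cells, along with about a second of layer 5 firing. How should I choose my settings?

That prolonged firing indicates an UP state, a recurrent network burst. Most responders fire only during such bursts, and your volume rate cannot separate them from directly driven cells. Reducing the current risks losing both, because in these slices UP states can begin below the threshold for detectable early spikes. A few excitable layer 5 cells may ignite them, or sparse direct spikes may just go unnoticed.

1. Check the thresholds, since the evidence for that ordering is limited. Step through about 10–150 μA in normal ACSF, scoring pulse-locked spikes and UP states separately in layers 4 and 5. If early spiking is reliable and levels off below the burst threshold, image there in normal ACSF. Otherwise, continue.
2. Set the current while watching layer 5 multiunit activity. This is the key adjustment. Four pulses at 40 Hz should evoke UP states on consecutive trials in normal ACSF, yet none after the next step. Typically that takes 50–100 μA.
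3. Wash in ACSF with Ca²⁺ raised to 4 mM and Mg²⁺ to 4.2 mM, substituting chlorides for phosphate and sulfate salts. Adding 40 μM APV to normal ACSF is an alternative.
4. Verify that UP states have gone and the early field potential persists, then acquire your volumes. The count can fall to roughly a tenth to a fifth of its former size.
5. Patch several responders. Look for EPSPs within 5 ms, spikes within 10 ms and jitter below 1 ms, remembering that directly driven Martinotti-like cells can fire later. Spikes that survive 10 μM CNQX plus 40 μM APV indicate antidromic firing.
6. If you need a complete map, hold a few direct responders on-cell during wash-in and see whether they drop out. Suppression can reduce direct spiking despite a preserved field potential, possibly unevenly across cell types.

Present the cells you find as a possibly biased subset, and do not conclude that a quiet layer lacks direct responders.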